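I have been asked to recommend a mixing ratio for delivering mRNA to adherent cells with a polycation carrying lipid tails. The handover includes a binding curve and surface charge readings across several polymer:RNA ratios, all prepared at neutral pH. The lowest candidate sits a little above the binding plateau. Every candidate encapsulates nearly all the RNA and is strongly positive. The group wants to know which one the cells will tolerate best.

The lipid tails catch my eye, given how close the lowest candidate is to the binding plateau. Such carriers can capture all the RNA and still clump, even above +40 mV. Nothing in the handover tells me whether that has happened, so I cannot yet equate less polymer with healthier cells. Clumps probably settle onto the culture, increasing both expression and injury.

I need diameters first. I will make roughly two, four and eight times the plateau ratio at constant RNA, wait the real complexation time, and size each in buffer and medium. Anything around a micron becomes my leading suspect for toxicity.

To test that suspicion, I will mix the same composition near pH 5.4, where more amines are protonated, and run controls with buffer alone and polymer alone. A drop in size with better survival would point to aggregation, without proving that size was the only change.

My recommendation will be whichever dispersed, tolerated preparation performs best in our functional assay. The evidence covers few systems, and if everything is dispersed, free polymer may well govern toxicity.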